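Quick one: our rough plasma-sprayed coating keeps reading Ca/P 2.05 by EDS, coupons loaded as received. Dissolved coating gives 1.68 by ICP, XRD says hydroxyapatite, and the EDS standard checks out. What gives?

Surface roughness is most likely skewing the EDS, and your coating is fine. Quantification assumes a flat, polished specimen, as your standard presumably is. Phosphorus X-rays, at 2.0 keV, are absorbed more readily than calcium's at 3.7 keV, so longer escape paths through splats and out of hollows push Ca/P up. Report the ICP value of 1.68.

For a quick check, measure a sloping feature, rotate the stage 180 degrees, and measure it again. A substantial shift confirms geometry. Averaging more fields won't reliably remove that bias.

To get a useful EDS number, embed a coupon in epoxy, polish a cross-section to 1 micron, carbon coat it, and measure at 10 to 15 kV with the standard under identical conditions. Scan small areas at modest current to limit beam damage. I'd expect something near 1.67.

If only the outer layer still reads high, spraying may have driven off some phosphorus, leaving calcium-rich material that bulk ICP averages away. Look for an amorphous hump or the calcium oxide peak near 37.4 degrees two-theta with copper radiation, and review torch power if either is prominent.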